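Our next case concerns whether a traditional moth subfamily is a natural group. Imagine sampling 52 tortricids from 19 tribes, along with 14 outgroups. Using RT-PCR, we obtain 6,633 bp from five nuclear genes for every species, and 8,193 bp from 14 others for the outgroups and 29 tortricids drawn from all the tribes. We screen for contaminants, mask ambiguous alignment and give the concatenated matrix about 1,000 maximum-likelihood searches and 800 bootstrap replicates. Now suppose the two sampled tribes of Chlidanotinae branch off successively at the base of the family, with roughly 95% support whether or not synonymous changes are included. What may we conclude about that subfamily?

I first ask what that 95% responds to. It measures how consistently resampled sites place one chlidanotine tribe closer to the remaining tortricids than to the other tribe. If the subfamily were really a natural group, I'd expect the tribes to join, or to be weakly resolved if their shared history was brief. Strong support for successive branches would require a consistent misleading signal.

Could the missing genes supply one? Likelihood treats missing cells as unknown, so shared absence is not counted as shared ancestry. Gaps can aggravate model errors, particularly where taxa barely overlap, but here every species shares 6,633 bp, and every tribe and all the outgroups have representatives with the additional genes. The deep branches are therefore informed by both blocks. The incomplete species might be placed less precisely, but they are unlikely to manufacture this split.

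Could base composition or a long branch draw one tribe toward the outgroups? That would mimic the result, but compositional bias and saturation are concentrated in synonymous changes, and removing those leaves the support intact. Fourteen outgroups also make an accident of rooting less likely. Some residual bias or disagreement among genes remains possible, but nothing here suggests it is strong enough to overturn the branch.

I would conclude that Chlidanotinae, as traditionally defined, is well supported as paraphyletic, and so is not a natural group. Its two sampled tribes are successive sister lineages to the rest of the family. Adding an unsampled tribe could not restore monophyly if this arrangement holds, although that tribe's own position remains unknown and would matter when redrawing the classification.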